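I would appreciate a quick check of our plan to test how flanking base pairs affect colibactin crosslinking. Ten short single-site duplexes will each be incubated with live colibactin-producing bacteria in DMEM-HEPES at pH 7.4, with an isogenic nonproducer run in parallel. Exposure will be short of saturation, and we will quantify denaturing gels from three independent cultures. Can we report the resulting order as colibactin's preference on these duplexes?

Yes, you can. Extra validation is needed when a stabilized analog stands in for colibactin, because such a substitute can favor sites that colibactin rejects. Your bacteria supply the natural product itself, so no substitute's preference enters the measurement.

Confirm that the nonproducer lanes lack crosslink bands. Then calculate 100 × crosslinked intensity / (crosslinked + uncrosslinked intensity) for each duplex, and summarize across the three cultures. Describe blank lanes as lacking crosslinks, since single-strand adducts could remain. Proceed as planned and report the order as colibactin's crosslinking preference under your conditions.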